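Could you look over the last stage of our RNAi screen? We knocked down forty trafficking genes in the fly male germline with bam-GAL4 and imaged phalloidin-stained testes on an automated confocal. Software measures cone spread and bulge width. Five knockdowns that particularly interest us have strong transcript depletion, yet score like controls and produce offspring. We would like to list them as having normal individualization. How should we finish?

Screens usually accept fertility plus good cone and bulge measurements as a negative result, but that can miss severe defects. Cones may migrate in formation through cysts that never separate, while neighboring cysts provide sperm. How often screens miss this is poorly known, so test all five directly.

1. Set your acceptable difference from driver-only controls now.
2. Prepare testis cross-sections for transmission electron microscopy from several males per knockdown and matched controls, aged two to four days.
3. Pick central cysts with differentiated mitochondrial derivatives, including a dense major derivative. Use the controls to estimate how many unfinished cysts slip through.
4. Record whether each of the 64 spermatids has a membrane of its own. Axonemes sharing cytoplasm mark failure.
5. Make a second, separate call on retained cytoplasm, which can persist despite enclosure.
6. Count cysts once and calculate both defective fractions for every male.

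List a knockdown as normal only when both measures meet your criterion. Label any unsectioned line "fertile, cone movement apparently normal." Because RNAi can leave residual protein, even clean sections won't prove the gene dispensable.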